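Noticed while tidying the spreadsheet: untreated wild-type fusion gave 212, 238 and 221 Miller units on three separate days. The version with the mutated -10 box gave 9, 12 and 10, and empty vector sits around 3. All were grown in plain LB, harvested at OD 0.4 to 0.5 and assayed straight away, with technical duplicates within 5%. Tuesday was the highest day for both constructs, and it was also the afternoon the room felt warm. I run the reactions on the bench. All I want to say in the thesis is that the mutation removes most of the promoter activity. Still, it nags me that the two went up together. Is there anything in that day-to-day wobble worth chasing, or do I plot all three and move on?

Plot all three and move on. The mutation removes about 95% of the activity (97% after subtracting empty vector), and it does so on every day.

A warm bench could well have sped up both reactions, but your wild-type values are all within about 6% of their mean, which is very good for Miller assays. Two constructs would also peak on the same day one time in three by chance.

- Show the individual days with their mean, including empty vector, and report n = 3 biological replicates.
- Write that "mutation of the -10 box reduced promoter activity by approximately 95%", and state in the methods that reactions were run at room temperature.

For future assays that need finer comparisons, use a 28 °C water bath.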